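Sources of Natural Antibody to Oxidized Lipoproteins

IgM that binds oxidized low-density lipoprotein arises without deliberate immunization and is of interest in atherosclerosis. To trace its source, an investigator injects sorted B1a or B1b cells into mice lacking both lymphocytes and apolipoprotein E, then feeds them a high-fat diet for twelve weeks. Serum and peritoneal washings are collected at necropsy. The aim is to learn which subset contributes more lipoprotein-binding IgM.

Analysis begins with a census of each recipient. Gate B1 cells independently of CD5, divide them by CD5 expression, and multiply each subset's share of live cells by the live cell yield. Graph lipoprotein-binding IgM against the two counts separately, examining trends within each group.

This matters because B1a grafts may become mixed over weeks while B1b grafts stay largely unchanged. Group averages, even when expressed per total B cell, can then credit B1a cells with antibody from CD5-negative cells. Support comes from limited immunization work and varies between laboratories, so verify graft composition in this model.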